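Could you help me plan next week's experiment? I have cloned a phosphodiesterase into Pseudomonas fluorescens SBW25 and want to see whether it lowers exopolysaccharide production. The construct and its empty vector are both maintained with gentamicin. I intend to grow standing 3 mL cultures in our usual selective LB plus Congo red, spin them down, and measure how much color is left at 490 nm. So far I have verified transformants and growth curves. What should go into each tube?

A supernatant reading counts all pelleted dye as bound, whether polysaccharide captured it or it simply came out of solution. Gentamicin can precipitate Congo red, so your selective LB could mask the decrease you are looking for. A matching blank is no dependable remedy, because precipitation may differ when cells are present.

Use gentamicin through the overnight stage only. Spin those cultures down, resuspend them in plain LB, and inoculate at OD600 0.05 into LB with 40 µg/mL Congo red and any inducer. Leave gentamicin out of all assay tubes, controls included.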